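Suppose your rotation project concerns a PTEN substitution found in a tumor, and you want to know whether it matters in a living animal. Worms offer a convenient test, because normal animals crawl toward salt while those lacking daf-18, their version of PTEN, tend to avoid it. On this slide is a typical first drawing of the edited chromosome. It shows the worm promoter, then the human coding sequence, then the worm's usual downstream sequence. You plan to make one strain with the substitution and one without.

Look at the right-hand end of the drawing, where the bare cDNA runs straight into the daf-18 3′ UTR. It seems the most faithful choice. Yet worms built this way can make full-length PTEN message and still avoid salt. Both your strains would look defective, although the human protein can do this job from a single copy.

So draw it again with me. Keep the promoter. Add GFP::T2A, then PTEN in frame with its stop codon, then the unc-54 3′ UTR. After that comes the selection cassette between loxP sites, and you leave it there. This version restores behavior toward wild type.

Why? Perhaps it makes more protein, but that is unproven. Notice that we changed three things, so we cannot credit the UTR alone. Nor can we promise success for other genes, and you wouldn't use it where native UTR regulation is essential.

Before touching your tumor variant, test the reference strain alongside wild type and a matched null on the same day. Once it clearly separates from the null, put your substitution into that exact layout, with G129E as your inactive control.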